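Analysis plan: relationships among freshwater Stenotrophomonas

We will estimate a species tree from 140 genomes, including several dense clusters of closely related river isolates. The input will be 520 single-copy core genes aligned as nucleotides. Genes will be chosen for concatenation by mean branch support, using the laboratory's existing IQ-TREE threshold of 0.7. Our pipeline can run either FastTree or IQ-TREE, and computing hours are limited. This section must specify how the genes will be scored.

Nucleotide gene trees crowded with close relatives can receive much higher mean support from FastTree than from IQ-TREE's SH-aLRT. Carrying our threshold over to FastTree could therefore nearly disable selection, and more thorough searching would not close the gap.

We will infer gene trees in IQ-TREE using ModelFinder, `-fast` and SH-aLRT. A gene's score will be the sum of its internal branch supports divided by 100 times the number of those branches. Genes scoring at least 0.7 will be concatenated. We regard this threshold as practical and do not claim that it is optimal. We will report the program, threshold and proportion retained, noting if nearly all genes pass.

Should computing hours run short, 40 randomly chosen genes will be scored in both programs on a common scale before any change. Agreement on pass decisions will permit FastTree at 0.7. Shifted scores with consistent rankings will prompt a provisional FastTree threshold, adopted only if it reproduces IQ-TREE's decisions on further genes. If rankings disagree substantially, all scoring will remain in IQ-TREE.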